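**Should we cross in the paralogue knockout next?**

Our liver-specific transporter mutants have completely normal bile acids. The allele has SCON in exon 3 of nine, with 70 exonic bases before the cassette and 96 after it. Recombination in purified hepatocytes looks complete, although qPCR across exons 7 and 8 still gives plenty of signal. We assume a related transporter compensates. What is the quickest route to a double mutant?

**Best answer:** Hold the cross until you know that the first transporter is gone. SCON keeps its splice donor after Cre, and that donor can join exon 4 directly, removing the stop codons along with your last 96 bases. Since 96 is divisible by three, you could be making a working protein just 32 residues shorter. Neither genotyping nor your current qPCR would reveal it.

Amplify cDNA from exon 2 to exons 4 and 5 in wild-type, Cre-negative and recombined hepatocytes. Sequence every band, looking for one 96 bases short. Seeing the intended product, 55 bases longer than wild type, doesn't rule out the short one.

Then quantify junctions 3–4 and 7–8, each as 100 × 2^(−ΔΔCt) percent of wild type. A lower 3–4 value points to skipping, which can be partial before Cre and essentially total afterwards. Blot for the protein too.

Experience with these cassettes is mixed, and the frequency of skipping is unknown, so let your own RNA decide. If it skips, move the insertion so that the lost segment causes a frameshift and an early stop.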